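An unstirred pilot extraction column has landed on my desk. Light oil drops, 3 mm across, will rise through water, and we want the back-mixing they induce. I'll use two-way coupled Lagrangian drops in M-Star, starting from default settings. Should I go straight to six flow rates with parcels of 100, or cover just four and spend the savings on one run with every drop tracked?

The dispersed phase stirs this vessel, and I'd be tracking it by proxy. Proxies can deliver the correct throughput while passing too little momentum to the fluid around them, depending on how their force is scaled.

For bubbles, M-Star has defaulted to the square root of the parcel count, so groups of 50 roughly halve airlift circulation while hardly shifting kLa. If drops get the same treatment, 100 will push like ten. I suspect I'd underestimate back-mixing and flatter the column's separation, though I can't borrow the size of the error from an airlift.

Four rates and the reference, then. First I'll find the third-law coupling exponent applied to drops and set it to 1. Mean water velocity and oil holdup should then match the individually tracked case, and I'll test each, whatever mass transfer says. Full coupling can be unstable in industrial bubble models, so I'll also look for erratic interfaces and local oil fractions above one.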